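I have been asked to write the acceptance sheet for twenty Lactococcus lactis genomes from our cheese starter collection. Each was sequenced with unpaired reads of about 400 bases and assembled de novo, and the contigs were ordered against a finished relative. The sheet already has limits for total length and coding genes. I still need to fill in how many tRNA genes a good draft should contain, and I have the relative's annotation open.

I can't copy the reference total, because repeats longer than a read break contigs and tend to drop out whole. Keeping one copy per duplicated gene would still overshoot. I'll list every reference tRNA in an rRNA operon or a repetitive tandem array about a read long or longer, and subtract them all. In E. coli K-12 this kind of pipeline leaves about half, but Lactococcus needs its own tally. A few may survive, so I'll check my estimate against trusted drafts processed identically. I won't request deeper sequencing, since the reads would be no longer.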